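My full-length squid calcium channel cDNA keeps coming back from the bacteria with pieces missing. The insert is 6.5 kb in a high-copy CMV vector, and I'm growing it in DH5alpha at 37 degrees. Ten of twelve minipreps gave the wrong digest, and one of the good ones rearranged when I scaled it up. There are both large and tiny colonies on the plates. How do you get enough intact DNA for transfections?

Switch to Stbl2 or NEB Stable cells, grow everything at 30 degrees or below, and pick the tiny colonies. Calcium channel cDNAs are often toxic to bacteria, so deletion mutants grow faster, make the large colonies and take over during scale-up.

Retransform a verified miniprep and give the plates two days. Pick about a dozen small colonies into LB, using carbenicillin if the vector is ampicillin resistant. Screen with a digest that cuts the insert into several distinguishable bands, and freeze glycerol stocks from those first cultures.

For production, minimize the number of generations. Inoculate several separate 100 to 250 ml cultures from fresh small colonies and harvest before saturation, at an OD600 of about 1. Miniprep a sample of each and freeze the pellets, then purify only those that pass the digest. Yields will be low, but 100 micrograms covers about fifty 35 mm dishes. Get whole-plasmid sequencing on each final prep, since digests miss inactivating point mutations.

If it still rearranges, lower the copy number with CopyCutter EPI400 cells or a low-copy backbone. Sequencing two or three bad clones helps with the stubborn cases. Recurring breakpoints at repeats suggest recombination, whereas varied deletions or transposon insertions suggest toxicity. A synthetic, codon-optimized insert without the repeats and cryptic bacterial promoters can address both.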